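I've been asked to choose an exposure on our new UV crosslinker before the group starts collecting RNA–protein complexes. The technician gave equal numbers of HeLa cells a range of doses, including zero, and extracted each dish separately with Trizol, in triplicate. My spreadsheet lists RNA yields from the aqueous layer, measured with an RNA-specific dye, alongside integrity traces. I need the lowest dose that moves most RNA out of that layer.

Do the separate extractions matter? They would if I were identifying binders from interphase protein, since UV raises free-protein carryover there. Then I would need isotope-labeled cells pooled before extraction and an RNase-dependent gel shift.

But my measurement is aqueous RNA, and stray interphase protein contributes nothing to it. The zero-dose dishes are therefore a fair baseline.

I'll calculate depletion as 1 − (irradiated yield/mean zero-dose yield), plot it against dose, and choose the lowest exposure that consistently removes most RNA while leaving acceptable integrity traces.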